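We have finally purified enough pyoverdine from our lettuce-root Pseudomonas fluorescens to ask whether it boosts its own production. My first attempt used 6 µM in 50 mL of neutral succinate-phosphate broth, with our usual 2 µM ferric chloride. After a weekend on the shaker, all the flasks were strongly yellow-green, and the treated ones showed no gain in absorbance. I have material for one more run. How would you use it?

Spend it on cultures with ferrous sulfate. Ferric chloride leaves your controls iron-limited and producing heavily, while the supplement supplies iron, masking or even reversing any boost. Fresh 2 µM ferrous sulfate can keep production off for two aerated days, and no chelator is required. Evidence across strains is lacking, so first confirm that unsupplemented cultures grow and stay pale. Then add pyoverdine to iron-free broth, followed by 100 µL of newly dissolved 1 mM FeSO₄ per flask. Subtract the added 6 µM from the final concentration and compare with the ferrous control.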